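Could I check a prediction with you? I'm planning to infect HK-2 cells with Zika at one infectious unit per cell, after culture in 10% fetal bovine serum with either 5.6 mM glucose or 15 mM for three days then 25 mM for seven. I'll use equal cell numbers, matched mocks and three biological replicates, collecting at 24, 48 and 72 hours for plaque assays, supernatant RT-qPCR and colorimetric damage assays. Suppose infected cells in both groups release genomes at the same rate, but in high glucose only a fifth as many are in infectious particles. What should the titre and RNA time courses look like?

Let me start with what each assay counts. RT-qPCR counts genomes whether or not they can infect anything, while plaques count only infectious particles. With equal numbers of infected cells releasing genomes at the same rate, you get equal RNA and a fifth of the plaques in high glucose.

Will the numbers of infected cells stay equal? At one infectious unit per cell, about 63% should be infected in the first round in both groups, since they get the same stock. The rest can be reached by progeny virus, which will happen more slowly in high glucose. But going from 63% to 100% is only a 1.6-fold gain, so the controls can pull ahead by roughly 0.2 log10 at most, less than one PCR cycle.

I also wonder whether ten days of raised glucose could leave the cells too unhealthy to keep producing. But 25 mM is the concentration in ordinary high-glucose DMEM, and although it can shift HK-2 metabolism, it shouldn't cause substantial death over this period. You're stepping it up gradually and infecting equal cell numbers, and your matched mocks give the damage baseline for each medium. Losing producer cells would also pull RNA and plaques down together, so it wouldn't mimic a fivefold fall in plaques per genome. That doesn't change my prediction.

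So expect the RNA curves to rise nearly on top of each other, probably flattening between 48 and 72 hours, with at most a slight late lag in high glucose. The titre curves should run roughly parallel on a log plot, with high glucose about fivefold, or 0.7 log10, lower at 24, 48 and 72 hours, and its genome-to-PFU ratio about five times higher throughout.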